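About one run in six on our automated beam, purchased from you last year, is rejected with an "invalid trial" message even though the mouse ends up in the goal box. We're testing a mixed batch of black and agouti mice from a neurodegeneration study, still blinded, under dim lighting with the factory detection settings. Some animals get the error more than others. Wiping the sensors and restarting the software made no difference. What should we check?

My best bet is that some mice pause or backtrack, breaking the software's timing or sensor-order rules. Film about 30 runs and compare rejections with the sensor log, if available.

1. If rejected runs include stops or reversals, lengthen the timeout (60 seconds is usual) and allow repeat triggers if possible.
2. If a dangling tail, low crawl or your hand causes false or missed triggers, adjust sensor height and release mice behind the start sensor.
3. If clean crossings fail mainly in one coat colour, recalibrate for it. This matters for reflective or camera detection, but rarely for break-beam sensors.

Keep and hand-score rejected runs while blinded, since dropping them could exclude your most impaired mice. Apply new settings to everyone, and if clean runs still fail, send us the videos, logs and settings.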